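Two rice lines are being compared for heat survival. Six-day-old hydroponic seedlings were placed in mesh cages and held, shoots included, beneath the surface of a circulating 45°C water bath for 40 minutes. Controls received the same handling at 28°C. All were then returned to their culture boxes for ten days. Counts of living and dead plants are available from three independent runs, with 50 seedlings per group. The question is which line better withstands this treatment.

Start from what produces a dead seedling. Heat can injure cells directly, or it can dry the shoot, whose water balance is:

Change in shoot water = uptake − transpiration.

Transpiration is roughly proportional to leaf conductance multiplied by the vapor pressure difference between leaf and air. Over several days in hot, unsaturated air, it can exceed uptake even with roots in solution. Survival then partly measures water retention, and testing at two humidities helps separate the causes.

These shoots were under water throughout heating. With no surrounding air to evaporate into, the transpiration term is zero, and the tissue quickly reaches bath temperature. Shoot drying drops out of the explanation, so the ordinary survival comparison follows.

For each line and run, calculate survival as living seedlings divided by treated seedlings. Confirm that the 28°C controls stayed healthy, which checks immersion and handling. Subtract one line's survival from the other's within each run. Report the mean difference with a 95% interval of ±4.30 × s/√3, where s is the standard deviation of the three differences. Interpret it as a difference in tolerance of brief heat shock.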